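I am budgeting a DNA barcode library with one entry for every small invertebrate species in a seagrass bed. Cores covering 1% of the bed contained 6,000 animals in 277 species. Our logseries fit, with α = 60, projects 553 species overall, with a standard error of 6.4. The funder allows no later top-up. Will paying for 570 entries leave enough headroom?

Your 6.4 equals √(α ln 2), the plateau of Fisher's species-count variance, which ignores that you cored only 1%. Recalculate from observed species s, individuals n, cored area a and bed area A:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Here U is projected richness S minus s, ω = aα/n, x = a/(a + ω) and X = A/(A + ω).

The standard error becomes 25, about four times yours, so 570 could easily fall short. Budget for roughly 600, the upper 95% limit, provided the logseries holds across the bed.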